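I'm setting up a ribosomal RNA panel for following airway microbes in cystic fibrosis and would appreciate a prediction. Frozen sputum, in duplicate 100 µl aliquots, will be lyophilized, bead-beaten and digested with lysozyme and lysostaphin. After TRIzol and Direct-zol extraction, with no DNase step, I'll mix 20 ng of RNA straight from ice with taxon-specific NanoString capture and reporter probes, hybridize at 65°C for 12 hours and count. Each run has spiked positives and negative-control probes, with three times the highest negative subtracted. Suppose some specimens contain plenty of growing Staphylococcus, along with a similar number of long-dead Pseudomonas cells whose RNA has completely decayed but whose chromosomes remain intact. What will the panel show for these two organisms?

Let's put what each cell contributes on the board. A growing Staphylococcus cell holds roughly ten thousand or more ribosomes, and bead-beating plus lysostaphin should release their RNA well. A dead Pseudomonas cell, as you describe it, holds no RNA and only about four ribosomal operons per chromosome.

With no DNase step, we should ask whether those operons could be counted. Some DNA can certainly come through Direct-zol, particularly if we load the TRIzol lysate without phase separation, and one strand of each operon matches the probes' target. However, the capture and reporter probes both need an accessible single strand. We take the sample from ice to 65°C with no denaturation step, and long, GC-rich Pseudomonas DNA melts well above that temperature in salty hybridization buffer. Bead-beating shortens the DNA but leaves it largely double-stranded, and no polymerase is present to amplify the occasional exposed copy.

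Now we can size the worst case. Even if every chromosome were recovered and fully denatured, we would have about four targets against ten thousand, so Pseudomonas would give roughly a few ten-thousandths of the Staphylococcus signal, assuming similar probe efficiency. That could be detectable beside a very strong positive, but incomplete recovery and the small single-stranded fraction should lower it by further orders of magnitude. Subtracting three times the highest negative should remove most or all of what remains. Carried-over DNA could also inflate an absorbance measurement of our 20 ng, but that would only lower the true RNA input.

So we should see a strong Staphylococcus signal, with Pseudomonas at or near zero after background subtraction in both aliquots. The panel will reflect their RNA content despite the similar cell numbers, whereas a DNA-based assay would detect both. We don't need DNase for this distinction, provided we keep the protocol free of a high-temperature denaturation step.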